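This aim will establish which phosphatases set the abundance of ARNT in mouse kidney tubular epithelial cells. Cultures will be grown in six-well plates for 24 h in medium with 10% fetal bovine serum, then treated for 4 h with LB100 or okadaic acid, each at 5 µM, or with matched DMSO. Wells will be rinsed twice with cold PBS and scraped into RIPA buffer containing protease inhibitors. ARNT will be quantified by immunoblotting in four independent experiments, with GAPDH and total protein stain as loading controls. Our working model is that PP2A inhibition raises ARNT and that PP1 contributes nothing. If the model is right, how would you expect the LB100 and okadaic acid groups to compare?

Let's follow a tubular cell through the four hours. On paper, both drugs inhibit PP2A, and okadaic acid at this dose also inhibits PP1, so if PP1 contributes nothing we would draw two equally raised ARNT bars. That assumes both sets of cells reach the scraper in comparable condition.

With 5 µM LB100, our cell probably experiences partial PP2A inhibition and stays attached and working. With 5 µM okadaic acid, it gets roughly ten to fifty times the dose commonly used to inhibit PP2A in cells. Within tens of minutes, PP2A and much of PP1 are shutting down. Myosin and intermediate filaments become hyperphosphorylated, junctions and adhesions loosen, and the cell rounds up and blebs. By four hours, translation is likely suppressed, death pathways may be engaged, and the cell is floating or barely attached. Serum binding would have to remove well over nine tenths of the drug to spare it, which we cannot count on.

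Then we aspirate and rinse twice, and our cell probably goes into the waste. We scrape an injured, unrepresentative remainder. GAPDH and total protein can correct for loading, but cannot restore the missing population. Collecting the floaters would recover material, but we would still be measuring ARNT in dying cells.

So we should not expect the groups to match, even if the model is right. LB100 should raise ARNT, provided it inhibits enough PP2A, while okadaic acid will most likely give sparse wells, low protein yield and low or erratic ARNT. That difference would say nothing reliable about PP1. We should titrate okadaic acid over roughly 10 to 100 nM, checking attachment, viability and a PP2A substrate, with phosphatase inhibitors in the lysis buffer for that check. We can then assign the phosphatases by knocking down PP2A and PP1 catalytic subunits separately.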